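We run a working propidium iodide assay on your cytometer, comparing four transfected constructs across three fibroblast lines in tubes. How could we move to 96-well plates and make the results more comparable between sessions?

Culture and transfect as you do now, then transfer to a U-bottom 96-well plate for staining and acquisition, after checking that your instrument's loader accepts it. Your twelve combinations in triplicate take 36 wells, leaving room for unstained, mock, single-colour and heat-killed controls for each line.

Pool each culture's medium with its trypsinised cells so that you keep the dead ones. Spin at 300 g for five minutes and resuspend in 200 µl PBS with 2% serum, 2 mM EDTA and your usual PI concentration, typically 1 µg/ml. Fibroblasts settle and clump, so enable mixing and rinsing, and aim for 10,000 single cells per well. Spread replicates across the plate and read the same control first and last. If death rises during the run, prepare half a plate at a time.

Between sessions, run instrument QC, adjust gains to keep one lot of fluorescent beads at fixed target values, and reuse a template whose scatter gate includes shrunken dead cells. Match passage, confluence and harvest time, and include every construct and line each session. Report percentage PI-positive above each line's control, within transfected cells if you have a marker, treating sessions as your replicates.

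Before switching, split one harvest between tubes and a plate to confirm that they agree.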